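Molecules often rely on their surroundings for extra contacts or correct positioning, so a pared-down assay can miss a real interaction.

The protein Bcl-xL inhibits a calcium-release channel. Deleting its membrane anchor eases purification and leaves it folded, yet can erase the inhibition, possibly because the anchor orients it. Its relative Bcl-2 tolerates the same deletion.

A peptide displayed to T cells can similarly lose potency when residues ahead of its binding core are cut away. The core is untouched, but the flank may have helped to hold it on the presenting molecule.

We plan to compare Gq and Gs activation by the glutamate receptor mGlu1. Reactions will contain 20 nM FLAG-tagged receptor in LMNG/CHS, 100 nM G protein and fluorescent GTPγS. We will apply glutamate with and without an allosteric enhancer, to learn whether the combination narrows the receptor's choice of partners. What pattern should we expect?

The working parts are present but their normal support is gone, which tends to weaken whatever depended on it.

- **Retained:** the receptor corresponds to folded Bcl-xL or the peptide core.
- **Removed:** the bilayer corresponds to the anchor or flank.
- **At risk:** coupling corresponds to channel inhibition or T cell stimulation.

Suspect, then, that mGlu1 could look more selective than it is. Its relative mGlu5, given glutamate plus an allosteric agonist, activates Gq but not Gs in this detergent, and both in lipid bicelles. The mechanism is unsettled, and Bcl-2 reminds us that relatives can differ, so mGlu1's pattern has to be measured.

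A single missing response may be due to detergent even when the others look healthy. The repair here is to the environment, since lengthening the protein would supply no bilayer. Test each G protein with neither ligand, each alone and both, then repeat with the same preparation in lipid, starting with 12% DMPC:CHAPSO bicelles at 2.8:1. Give each environment its own baseline. Attribute a loss to the ligands only if it persists there and in cells.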